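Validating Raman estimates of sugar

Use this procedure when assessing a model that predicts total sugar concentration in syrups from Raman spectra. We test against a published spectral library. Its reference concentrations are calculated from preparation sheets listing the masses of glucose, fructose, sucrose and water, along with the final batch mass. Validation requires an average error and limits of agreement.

1. Before scoring, check concentrations for physical plausibility, component masses against usual recipes, and their sums against batch masses. Even a few gross recording errors can dominate the limits.
2. Repair only independently evidenced mistakes, recalculate concentrations and exclude irreparable entries. Log each action. Disagreement with the model is insufficient evidence, since some spectra are simply difficult.
3. Report mean(|d|) and mean(d) ± 1.96 × SD(d), where d is predicted minus reference, for both published and repaired values, with counts of changes. The former preserves comparability, and the latter better describes the model.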